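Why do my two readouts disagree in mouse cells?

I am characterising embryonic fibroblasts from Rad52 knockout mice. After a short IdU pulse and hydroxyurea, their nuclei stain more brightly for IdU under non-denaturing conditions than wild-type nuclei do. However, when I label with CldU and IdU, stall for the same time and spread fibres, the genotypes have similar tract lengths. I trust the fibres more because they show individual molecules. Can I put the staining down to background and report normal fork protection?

Both readouts could be right. Resecting one nascent strand of a reversed fork exposes the other. That remaining strand brightens your nuclei and also keeps your fibres looking intact.

You can test this by digesting it with S1 nuclease. Stall both genotypes with and without 50 µM mirin, and keep some cultures unstalled. Open the cells on the dish with 0.5% Triton X-100 in cytoskeletal buffer for 5–10 minutes. Rinse in PBS and then in 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6. Incubate in that buffer, with or without 20 U/mL S1, for 30 minutes at 37°C. Rinse, collect by scraping and make your spreads.

Look for knockout IdU tracts that become shorter than wild-type tracts only when both are digested. Mirin should prevent that shortening and suppress the extra nuclear signal if MRE11 is responsible. Use a neutral comet assay to check that you are sampling before breaks form.

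The fibre evidence comes from one inhibitor-treated cell line, so your knockout may behave differently.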